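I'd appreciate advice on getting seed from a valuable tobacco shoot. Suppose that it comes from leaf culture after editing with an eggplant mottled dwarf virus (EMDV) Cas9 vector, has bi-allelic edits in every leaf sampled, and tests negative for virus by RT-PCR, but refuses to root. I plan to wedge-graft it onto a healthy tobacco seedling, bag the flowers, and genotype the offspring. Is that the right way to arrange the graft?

Yes, use your shoot as the scion. Orientation affects editing when an N. benthamiana partner has to deliver EMDV across the union. In that job tobacco belongs underneath, where its leaves get about three times more editing.

Your shoot already has its edits and is virus-free, so nothing needs delivering. It only needs roots, and its flowers will make seed from its own edited tissue. Graft it on top as planned, remove any rootstock suckers, self the bagged flowers, and run the usual genotyping and RT-PCR on the seedlings.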